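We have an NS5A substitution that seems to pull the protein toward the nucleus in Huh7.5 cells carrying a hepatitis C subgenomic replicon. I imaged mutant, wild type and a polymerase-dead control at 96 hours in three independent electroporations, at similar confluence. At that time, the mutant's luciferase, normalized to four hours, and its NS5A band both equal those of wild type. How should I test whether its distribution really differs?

Your mutant matches wild type in replication and protein level at the time of imaging, so wild type is already the right comparator. When a mutant replicates poorly, an odd pattern might simply reflect that weakness, and you would need unrelated, equally impaired mutants beside it. You have no such deficit to explain, so go ahead with the direct comparison.

1. Set the background threshold from the polymerase-dead sample and apply it uniformly.

2. Code the images and pick NS5A-positive cells at random.

3. Outline each nucleus and find the shortest distance to it from each punctum. Take a median for every cell, and tally puncta separately.

4. Compare mutant with wild type within each electroporation, treating the three electroporations as your replicates.

Consistently shorter distances support the conclusion that the substitution alters NS5A distribution. You need neither extra impaired mutants nor a plasmid experiment to say so. NS5A localization results are not uniform across labs, so check that the shift appears in each repeat, and state which replicon and cells you used.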